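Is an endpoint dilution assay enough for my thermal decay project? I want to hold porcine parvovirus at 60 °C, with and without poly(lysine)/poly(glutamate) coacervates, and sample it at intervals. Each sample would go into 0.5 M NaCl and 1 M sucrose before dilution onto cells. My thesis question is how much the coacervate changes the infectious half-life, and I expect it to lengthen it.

Yes, that assay measures exactly the property in your question.

Titer becomes misleading when people use it to predict an antibody response. Porcine parvovirus taken from these coacervates with salt and sucrose, then given to mice with alum, elicits less IgG than the same nominal dose of free virus, with no heating needed. Someone selecting a vaccine formulation therefore needs serum measurements before working on storage. You are estimating an infectious half-life, which stays the same whatever a mouse would make of the sample.

Heat independent tubes for each sampling time, and keep unheated starting samples for both conditions. Treat them all with the same release solution and titrate them in the same way. Sample often enough to get several points above the detection limit.

Next, regress the natural logarithm of titer on time. For a linear decline with slope −k, the half-life is ln(2)/k. Divide the coacervate half-life by the free-virus half-life, and give a confidence interval. Go ahead with endpoint dilution as your readout.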